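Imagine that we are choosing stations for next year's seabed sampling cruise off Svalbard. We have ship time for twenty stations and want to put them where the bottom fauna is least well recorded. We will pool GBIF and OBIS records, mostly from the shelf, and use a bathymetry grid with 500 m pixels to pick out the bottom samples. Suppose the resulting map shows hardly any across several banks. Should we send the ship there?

That map alone is not enough to justify it. In pooled records from northern European seas, about half of those with a depth come out deeper than the seafloor in their pixel, and very few of those that pass are classed as benthic. Delete the failures, and you have changed the dataset substantially before choosing a single station.

Why does it happen? A pixel gives one number for ground that varies in depth, so we know that a valid sample can fail. As for why so many fail, one possibility is that bottom samples sit right at the cutoff, where small errors reject them. A processing artefact could also be responsible. Our decision doesn't depend on which is right, because in either case an empty filtered map does not demonstrate an unsampled seabed.

So here is what you do. Start by checking your own download, since results differ between labs. Draw a random sample of records with a depth. Count those from known bottom-dwelling taxa and those from everything else, apply the pixel filter, and count both again. If either group shrinks a lot, you are doing more than minor cleaning.

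Next, split the region at the 500 m contour. Exclude records reported deeper than 500 m but located on the shallow side. You will lose very few, but take no comfort from that, because only deep records could have failed.

Then compare every remaining depth with its pixel, allowing for the reported depth accuracy. Label each record planktonic, benthic or below the seafloor. Hold that third class out of the habitat split, and keep it in the dataset with a flag. In the cruise proposal, give the contour loss and the pixel loss as two numbers.

Finally, remember that a coarse coverage map needs only positions, so it can skip the pixel filter. Draw that map too, and put it and the flagged records on the table when you choose your twenty stations.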